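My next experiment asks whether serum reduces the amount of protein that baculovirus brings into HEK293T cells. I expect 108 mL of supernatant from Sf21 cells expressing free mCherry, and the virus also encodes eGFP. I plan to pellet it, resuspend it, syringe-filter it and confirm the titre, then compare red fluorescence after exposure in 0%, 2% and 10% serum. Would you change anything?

Move the filtration ahead of the pelleting. Filtering this kind of concentrate severely cuts mCherry delivery to HEK293T cells, yet hardly changes the eGFP titre. Your quality check would pass, and all three serum groups would receive little protein. Titre only tells you how well the gene gets in.

Clear the harvest for 10 minutes at 4,000 × g and put the dilute supernatant through 0.45 µm PVDF. Divide it among three sterile tubes, 36 mL each, and spin for 90 minutes at 80,000 × g. Resuspend each pellet in 1 mL of ice-cold sterile PBS, pH 7.4, and pool them. Keep every transfer after the filter aseptic, since nothing later will remove contaminants. Virus prepared this way delivers both protein and DNA well.

Set up two matching plates for flow cytometry, because mCherry peaks at 4–8 hours and eGFP at 24 hours. Give every serum group the same non-saturating volume of the unfiltered pool, and compare red fluorescence at 6 hours and green at 24.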